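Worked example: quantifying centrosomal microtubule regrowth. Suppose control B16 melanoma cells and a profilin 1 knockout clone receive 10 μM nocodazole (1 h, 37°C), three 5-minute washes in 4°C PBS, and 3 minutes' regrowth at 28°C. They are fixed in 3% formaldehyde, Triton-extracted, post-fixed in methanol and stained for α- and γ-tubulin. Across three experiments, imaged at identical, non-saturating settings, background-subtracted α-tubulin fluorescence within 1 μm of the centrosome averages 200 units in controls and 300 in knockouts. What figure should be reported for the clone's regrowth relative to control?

The signal represents regrowth only if the old microtubules were cleared first. An hour in 10 μM nocodazole followed by 15 minutes of cold washing should remove nearly all of them in both lines, and the cold prevents premature regrowth during washout. Centrioles survive, but should contribute little beside a three-minute aster. Both lines receive the same fixation and non-saturating imaging, and background has already been subtracted, so the intensities can be compared directly.

The ratio is 300 ÷ 200 = 1.5. Report the clone's regrowth, measured as centrosomal α-tubulin fluorescence at three minutes, as **150% of control, a 50% increase**, with the variation across the three experiments.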